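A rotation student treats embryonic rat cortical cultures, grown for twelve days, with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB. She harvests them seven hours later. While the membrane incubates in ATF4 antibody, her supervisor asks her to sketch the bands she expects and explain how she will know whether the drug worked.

**1. What should her sketch show?**

It should show a faint vehicle band and two strong bands of similar intensity. Predicting a faint ISRIB band is tempting, because this treatment blocks ATF4 in HEK293 cells and even in the culture's non-neuronal cells. Cortical neurons, however, can keep most of their ATF4 while regaining some protein synthesis.

**2. How can she tell whether ISRIB worked?**

She should treat sister cultures for five hours, label for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, and detect incorporation by click chemistry in MAP2-positive cells, including a cycloheximide control. For each readout, she calculates (stressor − stressor with drug)/(stressor − vehicle). Partial reversal for translation with little for ATF4 indicates an active, selective drug.

**3. Would a PERK inhibitor give the same picture?**

No. At 2 µM, GSK2606414 should restore translation similarly but strongly reduce ATF4. Support for this contrast is slim, and findings vary between labs, so she should run that condition herself and test her ISRIB on HEK293 cells in parallel.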